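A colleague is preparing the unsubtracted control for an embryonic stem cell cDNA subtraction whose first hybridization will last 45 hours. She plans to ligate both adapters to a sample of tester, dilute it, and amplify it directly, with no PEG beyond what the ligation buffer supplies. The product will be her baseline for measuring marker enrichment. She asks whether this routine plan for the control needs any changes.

Amplify the control straight from the diluted ligation, as she proposes. Extra PEG matters for the subtracted stem cell sample, where a first hybridization beyond about 18 hours leaves no amplifiable library unless PEG rises from 5% to 15% for the second. Her control goes through neither hybridization. Its fragments receive both adapters by ligation, so they don't have to find partners from another tube. She should run it with the same primers and PCR conditions as the subtracted sample and use it as her baseline. The control plan is approved unchanged.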